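Choosing a heteroplasmy threshold for somatic mitochondrial mutations

In bulk whole genomes of human tumors, calling somatic mitochondrial mutations down to 1% heteroplasmy (mutant read fraction) admits an excess of T>G substitutions. This happens even with a mean mitochondrial depth of about 16,000×, two agreeing callers, a matched normal and support on both strands. A 5% threshold gives the expected spectrum: mostly C>T on the heavy strand and T>C on the light strand, with the bias reversed in the control region.

At that depth, a 1% variant has about 160 supporting reads, so it is tempting to count every call that passes the filters. However, the extra T>G calls may be technical artifacts, which would inflate the count by an unknown amount. Their origin has not been shown. They could instead be real mutations from a separate process, though the known mitochondrial spectrum makes that unlikely. If low-level mutations are your research question, validate them in independent, error-corrected libraries before interpreting them.

For routine counting, use 5%. A workable pipeline keeps the calls shared by Mutect2 in mitochondrial mode and a tumor-normal caller based on SAMtools mpileup. Remove positions 513–525 and 3105–3109. Require heteroplasmy above 5% in the tumor and below 1% in the normal, with at least two supporting reads on each strand in the tumor. This also discards any real mutations below 5%, so report the threshold with the count and do not conclude that low-level mutations are rare.

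The T>G excess is known for single-base substitutions in a mix of cancer types analyzed with one pipeline. Whether it appears at thresholds of 2–4%, with other sequencing and calling workflows, or in duplex and single-cell data is not established.

Before going lower, compare strand-specific spectra at 1–5% and above 5%, plotting the control region separately. If they match, lower the threshold and confirm key calls in an independent library. If the low calls gain T>G or lose strand bias, or you cannot run the comparison, keep 5%.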